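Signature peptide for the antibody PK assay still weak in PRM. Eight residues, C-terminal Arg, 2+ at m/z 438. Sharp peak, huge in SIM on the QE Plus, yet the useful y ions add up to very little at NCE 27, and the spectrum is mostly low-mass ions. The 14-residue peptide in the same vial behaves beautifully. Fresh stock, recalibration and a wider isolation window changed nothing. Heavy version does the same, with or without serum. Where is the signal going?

My best bet is that you are over-fragmenting it. At m/z 438 and 2+, NCE 27 corresponds to a direct collision energy (CE) of about 21, while short, Arg-terminated peptides like yours usually do best around 10 to 12 on a QE Plus. They cleave easily, so extra energy probably just breaks the useful y ions again into immonium, internal and small terminal ions, some below your scan range. The heavy version would do exactly the same.

Switch from NCE to direct CE, checking that the inclusion list specifies 2+. Infuse or inject the heavy standard at 10, the instrument minimum, then go up in steps of two until signal clearly falls. Plot the absolute intensities of y4 to y7, individually and summed. You may see only a decline, in which case use 10. Pick a quantifier that is clean in serum and put its best value in the inclusion list for both light and heavy, leaving the 14-mer alone. Some surviving precursor at the optimum is normal.

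If the same small ions dominate wherever it fragments, the sequence probably favours one cleavage, such as before proline. Lower the first mass to about 70 and assign them. A strong y3 or b2 can serve for quantification if it is clean in several individual blank sera, though b2 lacks the label and needs separate light and heavy isolation.

If precursor and fragments together remain weak even at the lowest energy, compare the AGC target, fill time and isolation settings with your SIM method.

Should no fragment reach your LLOQ, try SIM at 70,000 or 140,000 with PRM confirmation, or quantify on the 14-mer if it is unique in serum.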